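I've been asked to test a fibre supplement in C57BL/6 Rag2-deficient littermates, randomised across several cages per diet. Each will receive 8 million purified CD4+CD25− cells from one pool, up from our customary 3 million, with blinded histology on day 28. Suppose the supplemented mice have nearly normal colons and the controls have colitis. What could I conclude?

Healthy animals after an increase in cell number make me pause, because a larger graft can sometimes assemble its own regulation where a smaller one cannot. That happens with CD25-depleted whole splenocytes: 20 million cause colitis, yet 40 million can prevent it. Near such a tipping point, the inoculum could deserve some of the credit I'd give the diet.

That reversal needs about 6 million conventional CD4 cells, residual CD25−Foxp3+ cells and B cells, all together. My cells will be purified, leaving the B cells out, and 8 million lies within the 6–10 million range where purified transfers still cause disease.

I can read the comparison in the ordinary way. Provided the difference holds across cages, I'd conclude that the supplement reduces colitis in this model. The dose stays at 8 million.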